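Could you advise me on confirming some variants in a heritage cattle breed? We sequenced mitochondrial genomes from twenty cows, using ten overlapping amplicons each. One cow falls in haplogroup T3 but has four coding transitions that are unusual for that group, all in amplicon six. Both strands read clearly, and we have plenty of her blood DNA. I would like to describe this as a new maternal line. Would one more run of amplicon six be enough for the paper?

All four changes sit inside one PCR product, which is the pattern a tube mix-up leaves in a molecule that does not recombine. Another run would be insufficient. Although the lone amplicon is usually at fault, six could be hers while the other nine came from a herdmate. It would then repeat perfectly, and you would publish the wrong genome.

First, search for those changes in other cattle lineages and your other nineteen cows. Note any expected T3 variants that are absent.

Next, set up new PCRs from her original DNA, leaving the old products aside. Sequence all of six, including overlaps, and test the majority too. One informative amplicon is the minimum, but you have enough DNA to read diagnostic sites in all nine.

Assign each result separately. If six becomes ordinary T3 and the rest hold, replace it entirely. If six holds and the rest change, redo her genome. If everything repeats and fits one lineage, report the variants. Two persisting lineages call for checks on contamination and nuclear copies.

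Finally, inspect markers and raw overlaps, and check any near-identical cow for a reciprocal exchange.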